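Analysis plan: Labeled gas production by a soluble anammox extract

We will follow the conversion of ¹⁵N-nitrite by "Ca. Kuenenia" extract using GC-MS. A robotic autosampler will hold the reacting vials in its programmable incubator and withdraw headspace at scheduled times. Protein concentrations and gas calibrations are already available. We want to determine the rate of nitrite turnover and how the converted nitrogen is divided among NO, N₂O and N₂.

These signals arise as enzymes make gas in the liquid and that gas diffuses into the headspace. Because the reaction continues inside the autosampler, its settings are part of the assay.

We will switch off the agitator, including any automatic mixing before injection. A large headspace improves activity, probably by drawing off inhibitory NO, but shaking has been observed to lower activity in such extracts. A routine headspace program could therefore depress the rate being measured. Diffusion should clear NO from a millimeter of liquid within minutes, which is short beside an incubation of hours.

1. We will prepare anoxic 200 mM phosphate at pH 6.2 with 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 20 µg/mL extract protein. Lower pH or ascorbate above 2 mM could generate NO chemically.
2. Reactions will start with 0.5 mM ¹⁵N-nitrite, with 0.3 mL sealed under helium in each 20 mL vial. Controls will separately lack extract, ascorbate and mediator, and should be essentially inactive.
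3. Vials will stand in darkness at 30 °C. Separate replicates will be sampled at zero and hourly for four hours, with nitrite measured immediately after each gas sample.
4. Gas totals will include the dissolved portion estimated by Henry's law. Moles of nitrite lost should match NO + 2 × N₂O + 2 × N₂, with negligible ammonium. NO alone would miss product that was reduced further.
5. We will divide the linear, blank-corrected nitrite consumption rate in µM/s by 0.020 mg/mL to obtain nkat/mg. About 0.7 nkat/mg is a reference for crude extract.

The evidence against shaking is limited, and the size and cause of the effect are unknown. Agitation will be enabled only if matched agitated and stationary vials, each with enzyme-free blanks, show that it increases nitrite consumption.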